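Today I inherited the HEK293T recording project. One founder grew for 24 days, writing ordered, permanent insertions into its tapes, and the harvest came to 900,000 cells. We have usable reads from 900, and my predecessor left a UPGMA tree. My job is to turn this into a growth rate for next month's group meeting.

My first impulse is to re-date that tree with an editing model, but that could more than double the rate, probably because misplaced cells force divisions early. I have time to infer topology and dates together in SciPhy, with the origin at 24 days. Failing that, I will just multiply the UPGMA branches by 24/(root height) and fit birth-death-sampling on those times. I will estimate the sampling fraction, since imposing 0.001 can bias net growth r. The evidence is slim, so I will check exp(24r) against 900,000 and ln(2)/r against our usual doubling time.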